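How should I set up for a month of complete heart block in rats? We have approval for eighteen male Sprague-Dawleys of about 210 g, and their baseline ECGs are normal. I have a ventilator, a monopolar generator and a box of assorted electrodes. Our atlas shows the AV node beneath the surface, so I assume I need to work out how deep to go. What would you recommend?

Lasting block does not require penetration, because a surface burn reaches the node. An embedded, energized needle sticks to muscle and rips it during withdrawal, which can cost you half your rats or more.

Polish a 0.8 mm wire to a rounded end and fix it in the pencil with insulating tape. Do not substitute a 2 mm tip, which usually contacts the aorta and causes fatal bleeding.

Enter the right third intercostal space and hold back the auricle with a pointed cotton swab. Lay the tip on the myocardium between the aortic root fat pad and the aorta, clear of the vessel. Coagulate at 20 W for 5 seconds. Look for P waves unrelated to a slow, regular escape rhythm, and repeat once if block is absent after a minute.

Monitor closely for two hours, then take five-minute ECGs at weeks one, two and four. Experience differs between labs, and some succeed with needles, so try your setup on a few animals first, counting lasting block against everyone operated on.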